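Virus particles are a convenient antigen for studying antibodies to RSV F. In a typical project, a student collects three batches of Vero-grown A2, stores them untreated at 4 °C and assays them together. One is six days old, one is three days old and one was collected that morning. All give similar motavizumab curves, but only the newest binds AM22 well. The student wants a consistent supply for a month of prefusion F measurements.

Such a pattern arises because F refolds spontaneously and irreversibly after harvest, losing the AM22 epitope while keeping the motavizumab epitope. Much prefusion F disappears within a refrigerated day, and nearly all within three. Sonicated stocks can start low. Avoiding fixative therefore does not keep particles native.

Follow the conformation with a sandwich ELISA whose capture antibody obstructs neither detector. At a linear-range absorbance for each detector, calculate concentration = stabilized prefusion standard concentration × sample dilution factor. The relative prefusion level is the AM22 concentration divided by the motavizumab concentration.

Time the harvest by this level, beginning near 60 hours, and scrape and clarify cold without sonication. Use the virus that day or fix it at once for 12–24 hours at room temperature. About 0.05% formaldehyde (not formalin) is a sensible starting point. Around 0.01% permits decay, while around 0.3% largely destroys both signals. These boundaries are thinly supported, so run a series with an untreated control and choose the middle of your own window. Dialyze into 550 mM sodium chloride, freeze at −80 °C, verify inactivation separately and retest aliquots during the month.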